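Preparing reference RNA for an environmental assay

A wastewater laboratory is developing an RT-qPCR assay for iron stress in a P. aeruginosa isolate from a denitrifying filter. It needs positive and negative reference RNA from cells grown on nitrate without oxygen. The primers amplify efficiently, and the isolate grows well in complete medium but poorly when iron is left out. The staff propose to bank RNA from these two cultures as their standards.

A positive standard must contain induced transcripts, and a struggling culture offers no assurance of that. When P. aeruginosa respires nitrate, iron omission brings growth close to a halt but leaves PrrF and pvdS near baseline. Even a fall in cellular iron does not demonstrate a response. The probable, though unproven, reason is that this metabolism needs too much iron for deprived cells to respond.

A better positive culture contains ample iron together with calprotectin. This protein binds Fe(II) while still permitting growth, and induction can reach tens of times the control level. The evidence rests mainly on one strain and medium, and laboratories disagree, so a new isolate needs a pilot.

First, prepare defined medium with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and copper and nickel at 0.1 µM each. Add 1 mM calcium so that the protein binds metals tightly.

Next, exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Absorbance at 280 nm over 1 cm, divided by 18,450, gives the molar heterodimer concentration. Set up 0, 10, and 20 µM doses with equal buffer volumes in acid-washed glass vials, stoppered and purged of oxygen.

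Inoculate at OD600 0.05 from a metal-replete preculture, since pre-starvation is unlikely to help. Take viable counts at the start and after about 8 hours at 37°C, then extract RNA. Choose the lowest dose that induces PrrF while counts still rise. That culture supplies the positive standard, and the buffer culture supplies the negative.

Before banking either, confirm feoB and phuR induction in the positive, and elevated nirS or hemN in both relative to aerobic cells. Pyoverdine, pvdA, and antR are unreliable guides here. Finally, record znuA and mntH2, because calprotectin also captures zinc, manganese, and nickel, and the standard may reflect more than iron stress.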